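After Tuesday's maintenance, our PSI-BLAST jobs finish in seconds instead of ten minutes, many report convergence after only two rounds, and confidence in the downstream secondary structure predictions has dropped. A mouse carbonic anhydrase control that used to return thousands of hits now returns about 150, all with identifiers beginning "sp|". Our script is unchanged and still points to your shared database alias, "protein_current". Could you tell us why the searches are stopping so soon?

The alias most likely now points to Swiss-Prot alone. The "sp|" prefix marks Swiss-Prot entries, and with only about 570,000 sequences to search, PSI-BLAST finishes quickly and soon finds no new hits, which it reports as convergence. The resulting shallow profiles would explain the lower confidence.

To confirm, run `blastdbcmd -db protein_current -info` from within a job, and compare the title, sequence count and volume paths with a report from before Tuesday.

- If it shows Swiss-Prot in the usual shared directory, the alias was repointed or lost its larger component. The DBLIST line in protein_current.pal needs restoring on our side, so send us that output.
- If the paths are unexpected, a changed BLASTDB variable or .ncbirc file is picking up another alias with the same name. Use the full path.
- If the large database is listed but the count is small, look for a filter such as OIDLIST or SEQIDLIST in the alias file, which would need removing.

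Meanwhile, point -db directly at a versioned copy of the database you used before, or build your own with makeblastdb. Check that the carbonic anhydrase control returns thousands of hits again, then regenerate every profile and prediction made since the maintenance, clearing cached PSSMs first. Logging the database sequence count with each job will catch any recurrence.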